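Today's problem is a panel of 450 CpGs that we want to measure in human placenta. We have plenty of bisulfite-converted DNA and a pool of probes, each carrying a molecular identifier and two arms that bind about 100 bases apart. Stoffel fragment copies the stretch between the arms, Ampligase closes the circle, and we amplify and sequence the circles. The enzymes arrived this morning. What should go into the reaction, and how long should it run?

You will be tempted to set dNTPs from the polymerase's Km. But correct circles compete with empty and chimeric products, and more dNTP can give you fewer inserts. The mechanism is unsettled. Start at 5–50 nM and fill for 16 hours at 50 °C, since hotter or shorter fills tend to do worse.

Will you run out? Multiply genome copies by targets by gap length. With 100 ng, that is 30,000 × 450 × 100 nucleotides, a little over 2 fmol. Even at 5 nM, 25 µL holds 125 fmol.

The evidence is thin and other labs' results are mixed, so check this yourselves. Run the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C. Then sequence, because empty circles also raise library concentration. Among conditions with a high fraction of insert-containing reads, take the one covering the most targets.

Finally, expect only about half of an unbalanced panel to be usable. If you need all 450 sites, consider multiplex amplicon sequencing.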